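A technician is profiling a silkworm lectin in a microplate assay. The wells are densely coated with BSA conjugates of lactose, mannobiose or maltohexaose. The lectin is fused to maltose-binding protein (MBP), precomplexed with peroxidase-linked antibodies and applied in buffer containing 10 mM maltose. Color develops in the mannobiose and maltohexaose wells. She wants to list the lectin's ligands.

**Why is the maltohexaose result doubtful?**

MBP can stay on tighter-binding, densely packed maltodextrins even with maltose at 10,000 times its Kd.

**What should she change?**

She should substitute maltotriose, which binds about sixfold more tightly, using 10 mM for a 15-minute preincubation and binding, and 1 mM in every wash.

**How should she interpret the repeat?**

The recipe is unproven on plates, so matched MBP alone must bind maltohexaose without competitor and go blank with it. Excluding α-glucan recognition requires changing or removing the tag, because maltotriose may also inhibit the lectin.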